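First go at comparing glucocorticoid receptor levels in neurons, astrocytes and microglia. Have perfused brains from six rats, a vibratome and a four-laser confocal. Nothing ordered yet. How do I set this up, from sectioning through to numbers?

I'd use four-color immunofluorescence and measure nuclear glucocorticoid receptor (GR). Cut 40 micrometer sections, taking three or four matched sections per rat for each stain and storing spares in cryoprotectant.

Order two knockout-validated rabbit anti-GR antibodies against different epitopes, guinea pig anti-NeuN, mouse anti-S100 beta and goat anti-Iba1, plus cross-adsorbed donkey secondaries (rat-adsorbed for anti-mouse). Run two panels, each containing DAPI, GR, NeuN and one glial marker. Repeat on adjacent sections with the second GR antibody, since even a specific antibody can misrank cell types, possibly through epitope masking.

Titrate on spare sections, including no-primary controls. Block in 5% donkey serum with 0.3% Triton, then incubate free-floating in primaries for 48 hours at 4°C and secondaries for two hours at room temperature.

Collect sequential stacks at 40x with fixed, nonsaturating settings and matched depths. Segment nuclei on DAPI, classify by marker, and measure background-subtracted mean GR in about 50 cells per type per rat. Compare rat averages by repeated-measures ANOVA (n = 6) for each antibody. Trust differences that agree in direction and rough size. Otherwise, report both as staining intensity, leaving abundance unresolved.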